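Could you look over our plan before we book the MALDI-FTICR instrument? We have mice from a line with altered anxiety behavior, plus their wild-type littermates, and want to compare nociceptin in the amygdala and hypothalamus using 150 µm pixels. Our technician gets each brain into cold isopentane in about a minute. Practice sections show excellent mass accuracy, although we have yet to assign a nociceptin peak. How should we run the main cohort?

Most people would first dissect faster or tune the spectrometer, but neither stops peptide digestion. Freezing merely pauses peptidases, which probably restart during thaw-mounting, so even your one-minute routine can lose nociceptin.

Inactivate them instead. Within one minute of decapitation, start heating each whole, unfrozen brain at 95 °C in a conductive heat stabilizer. Finish the structure-preserving cycle, then freeze and store at −80 °C. Expect severalfold stronger signals for many intact peptides, and a much better chance of seeing nociceptin. The slight flattening and small voids are acceptable with 150 µm pixels.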